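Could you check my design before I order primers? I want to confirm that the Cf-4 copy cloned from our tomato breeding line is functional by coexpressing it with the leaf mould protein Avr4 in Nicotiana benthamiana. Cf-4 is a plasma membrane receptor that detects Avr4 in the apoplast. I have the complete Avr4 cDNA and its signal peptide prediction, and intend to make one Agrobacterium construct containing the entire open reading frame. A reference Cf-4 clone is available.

Your single construct is appropriate. Several start positions are worth testing when a secreted protein must meet a receptor inside the cell, because trimming at a predicted site can remove essential residues, while leaving the signal peptide on can also prevent recognition. Cf-4 detects Avr4 outside the cell, so you need secretion and have no deletion boundary to choose.

Keep the signal peptide. Infiltrate Avr4 with your Cf-4 copy, each component alone, and Avr4 with the reference clone. Repeatable necrosis requiring both partners shows that your copy responds.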